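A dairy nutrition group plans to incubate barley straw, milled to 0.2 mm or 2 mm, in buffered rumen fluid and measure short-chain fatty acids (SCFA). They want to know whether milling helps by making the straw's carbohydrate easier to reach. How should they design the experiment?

Milling changes both access to food and the particles themselves, so a yield gap could reflect either. Particles alone can matter: in human stool cultures grown for 24 hours in minimal medium with 5% glucose, glass beads modestly raise SCFA, finer ones more. Labs' results differ, so check for this in rumen fluid. Separating the two requires varying size while holding food constant. Therefore give fine-bead, coarse-bead and bead-free cultures equal glucose, testing straw-matched sizes at the straw's mass and a much higher one. If fine beats coarse, don't credit access alone.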